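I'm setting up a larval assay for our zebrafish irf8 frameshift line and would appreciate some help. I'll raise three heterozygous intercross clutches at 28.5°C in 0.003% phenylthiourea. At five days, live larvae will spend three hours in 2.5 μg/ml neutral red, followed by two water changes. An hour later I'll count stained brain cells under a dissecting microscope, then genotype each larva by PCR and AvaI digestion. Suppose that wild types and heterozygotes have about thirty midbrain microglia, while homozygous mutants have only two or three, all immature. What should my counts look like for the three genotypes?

Neutral red accumulates in acidic lysosomes, so mature, phagocytic microglia stand out as dark red spots, easily seen in larvae kept clear with phenylthiourea. Immature cells have less lysosomal content and could be missed even though they are present. That would matter if mutants had a substantial population of poorly staining microglia, but with only two or three, missing every one merely turns a reduction of about 90% into an apparent 100%. The gap from siblings is essentially the same, although a score of zero means only that no cells stained. Counting before genotyping also keeps your scoring blind.

Wild types and heterozygotes, together about three quarters of each clutch, should therefore be indistinguishable, with around thirty stained midbrain cells per larva, or slightly fewer where cells overlap. Homozygous mutants, the remaining quarter, should form a clearly separate group, most with no stained cells and some with one to three faint ones.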